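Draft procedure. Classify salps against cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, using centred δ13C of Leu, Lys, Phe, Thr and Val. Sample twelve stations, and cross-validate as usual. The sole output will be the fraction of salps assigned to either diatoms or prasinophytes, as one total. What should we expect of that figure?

Comments. A shortened predictor list can erase the boundary between two classes, which spoils any answer that depends on telling them apart. Here isoleucine is absent, so expect diatoms and prasinophytes to overlap, as they would not if only Lys were missing. That would undermine a comparison of one with the other.

Your output, though, adds them together. A salp moved from either label to the other contributes exactly the same count, so this confusion cannot change the total, and you need not obtain Ile to resolve it.

1. Centre cultures and salps over the five listed amino acids.
2. Fit, cross-validate and classify as drafted.
3. Report the combined fraction as resemblance to those sources.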